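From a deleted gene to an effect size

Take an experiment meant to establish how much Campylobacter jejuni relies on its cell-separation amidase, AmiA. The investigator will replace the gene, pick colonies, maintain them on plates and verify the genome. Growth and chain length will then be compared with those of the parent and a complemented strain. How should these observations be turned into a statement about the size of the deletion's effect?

Measure the least-passaged isolates first. The reason follows from how a sample reaches the microscope.

Every culture has experienced both the deletion and some number of transfers, n. Write its observed defect relative to the parent as D(n) = D(0) − R(n), where D(0) is the defect at first isolation and R(n) is subsequent recovery.

Using a working culture assumes that R(n) is zero. For this mutant on plates it is positive: growth improves, and the longest chains disappear by five passages. Bench observations and micrographs from one strain supply that direction, though no numerical size. Hence D(n) understates D(0).

Verification cannot remove the recovery term. Sequencing detects no suppressor in recovered cultures, and complementation only assigns the defect to the gene. What the investigator controls is n, and first isolation is as far back as observation reaches.

Therefore record n, and score growth, texture and chains, clumps included, on the earliest 24-hour plates. Repeat five passages later under identical conditions. State severity from the first set and report the second beside it.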